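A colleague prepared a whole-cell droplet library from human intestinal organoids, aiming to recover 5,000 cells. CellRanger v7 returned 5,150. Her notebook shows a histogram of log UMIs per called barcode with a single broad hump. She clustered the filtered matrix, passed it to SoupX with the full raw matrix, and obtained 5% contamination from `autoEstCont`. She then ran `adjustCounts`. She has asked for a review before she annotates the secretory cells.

The analysis is sound, and she can begin annotation.

The thing to check in this workflow is whether the barcodes handed to SoupX were really cells. Automatic calling sometimes accepts thousands more than the loading could explain, and these appear as a second peak at low UMI counts. Many are probably empty droplets containing almost nothing but ambient RNA. They can raise the contamination estimate severalfold, so that correction takes real transcripts from good cells. Such a library needs a rerun with `--force-cells` modestly above expected recovery, followed by a cut at the trough between the peaks.

Her library gave 5,150 calls against a target of 5,000, all in one hump. It has no surplus population to remove, and imposing a cap or an extra cut could only admit background or discard usable cells. She also supplied the right inputs, and 5% lies within the 0–10% commonly seen with whole cells. She should keep both the automatic calls and the corrected counts.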